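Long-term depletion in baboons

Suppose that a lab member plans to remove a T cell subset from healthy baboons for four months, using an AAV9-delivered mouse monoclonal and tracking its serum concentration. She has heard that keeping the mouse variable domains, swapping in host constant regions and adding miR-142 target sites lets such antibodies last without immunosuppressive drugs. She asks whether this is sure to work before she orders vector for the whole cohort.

No. It works for one antibody in SIV-infected rhesus macaques, for reasons still unexplained, which makes it worth testing in baboons.

1. Build that chimera first, because mouse domains don't always need grafting, and grafting can't guarantee tolerance.
2. Inject two or three healthy, AAV9-seronegative baboons intramuscularly, so that the pilot matches your cohort.
3. Follow serum antibody, anti-drug antibodies, targets and coated cells through week 13, since an early response can fade.
4. Try another clone, grafting or immunosuppression if antibody collapses as anti-drug antibodies rise, which signals failure. If it plateaus with targets absent, order the full batch.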